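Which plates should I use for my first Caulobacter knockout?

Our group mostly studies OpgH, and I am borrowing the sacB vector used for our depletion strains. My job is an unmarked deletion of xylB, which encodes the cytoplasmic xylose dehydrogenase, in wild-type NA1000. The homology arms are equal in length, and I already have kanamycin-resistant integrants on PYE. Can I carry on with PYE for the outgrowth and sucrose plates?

Yes, stay with PYE. The medium becomes a concern when you build OpgH depletion strains or their derivatives, which need M2G with inducer, probably because PYE is so low in osmolarity. Other envelope or osmotic balance genes also deserve caution. Your target is a cytoplasmic sugar catabolism enzyme, and your parent has normal opgH, so that concern does not apply. Grow an integrant overnight without kanamycin, plate on PYE with sucrose, and patch for kanamycin sensitivity. Then test about 24 sensitive colonies with primers outside the arms, expecting roughly half to be deletions.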